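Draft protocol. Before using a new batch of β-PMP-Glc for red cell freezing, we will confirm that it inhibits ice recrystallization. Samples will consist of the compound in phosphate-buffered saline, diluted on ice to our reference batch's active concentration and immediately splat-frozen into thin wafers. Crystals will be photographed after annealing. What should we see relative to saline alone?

Comments. False positives are a familiar worry in pure water, but the saline guards against those.

Cold mixing followed by instant freezing resembles handling that can turn a protectant harmful. In slowly frozen red cells, 110 mM of this compound helps after 5–10 minutes at room temperature, but otherwise, if chilled or frozen at once, trails glycerol alone by 10–20 points. Whatever its unknown cause, that injury requires cells, and these wafers contain none. A good batch should give smaller crystals than saline, much like the reference. Proceed as drafted:

1. Dilute on ice and freeze immediately.
2. Anneal the new batch, reference and saline identically.
3. Compare their mean crystal areas.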